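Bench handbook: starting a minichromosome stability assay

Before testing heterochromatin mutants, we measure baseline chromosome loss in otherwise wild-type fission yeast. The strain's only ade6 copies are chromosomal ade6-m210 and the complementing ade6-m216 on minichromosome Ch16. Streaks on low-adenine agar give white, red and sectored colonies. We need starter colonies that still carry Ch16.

Whiteness can mislead when grading otr1R::ade6+ silencing with ade6-DN/N, where even clr4∆ stays pink. This strain has no silencing reporter, so read its color normally.

1. Streak known Ch16-positive and Ch16-negative controls alongside it. Labs differ in the ade6 shades they report, so verify yours.
2. Choose uniformly white colonies, because complementation between the two alleles prevents pigment from building up.
3. Pass over red or sectored colonies, because red cells have usually lost Ch16.
4. Grow the starters without adenine, which selects for the minichromosome until the assay begins.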